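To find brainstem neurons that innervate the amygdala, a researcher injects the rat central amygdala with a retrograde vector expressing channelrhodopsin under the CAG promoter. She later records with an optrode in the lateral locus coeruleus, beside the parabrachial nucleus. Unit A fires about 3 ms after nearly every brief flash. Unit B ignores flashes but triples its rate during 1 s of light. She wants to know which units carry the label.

Require prompt, precisely timed spikes after brief pulses before tagging either unit.

**1. How does she apply that rule?** She repeats 5 ms pulses, measures latency, jitter and spike probability against cutoffs fixed beforehand, and compares evoked with spontaneous waveforms. Unit A qualifies if its jitter is low and its waveforms match. Unit B remains untagged.

**2. When would that rule be too severe?** It discards real cells when opsin is restricted to noradrenergic locus coeruleus neurons. Weakly expressing ones take tens of milliseconds or more to fire, and activating the population appears to inhibit unlabelled neighbours, so a consistent long-pulse increase can then count. Laboratories have had mixed results with that exception, and anyone using it should check it with histology and collision tests.

**3. Why does the ordinary rule stand here?** CAG is nonselective. Other amygdala-projecting neurons, including glutamatergic parabrachial cells within reach of the light, can express the opsin. Unit B could therefore be excited through synapses, and its rate increase cannot establish that it carries the label.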